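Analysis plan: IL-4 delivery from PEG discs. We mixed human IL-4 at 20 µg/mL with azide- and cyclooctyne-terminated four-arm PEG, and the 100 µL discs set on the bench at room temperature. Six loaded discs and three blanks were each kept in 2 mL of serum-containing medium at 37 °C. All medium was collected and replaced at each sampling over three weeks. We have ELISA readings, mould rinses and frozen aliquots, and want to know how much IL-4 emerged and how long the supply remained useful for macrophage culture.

Dilute cytokines can become almost undetectable when they are present during radical photocuring, probably because radicals damage them or tether them to the network. That situation calls for curing and washing blank gels, then soaking the protein in. These discs, however, set by a spontaneous azide–cyclooctyne reaction, which needs no initiator and does not proceed through radicals. Mixing IL-4 into the precursor was reasonable, and we will use the ordinary encapsulation analysis.

1. Convert ELISA readings to concentrations using standards prepared in the same medium. Correct for dilution and subtract the blank-disc background. Flag readings below the quantification limit.
2. Calculate the starting load. Each disc received 2 µg, from which we will subtract any IL-4 recovered in its mould rinse.
3. Multiply each concentration by the collected volume to obtain the mass released in that interval. Because all medium was replaced, no carryover correction is needed.
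4. Sum these masses over time and divide by the starting load to obtain cumulative fractional release.
5. Plot each disc separately, along with the mean and standard deviation. The disc is the unit of replication, so duplicate ELISA wells will be averaged first.
6. Plot interval concentrations against the level our macrophages require, stating the length of each interval. Report the last collection that meets this requirement for each disc.
7. Test activity by treating macrophages with early and late samples, fresh IL-4 at matching concentrations, and blank-disc medium. Compare CCL18 and CCL22 responses, since antibody recognition alone does not establish function.

An early burst followed by a plateau near the starting load will be read as diffusion emptying the disc. Any shortfall will be reported as unrecovered protein, which could reflect retention, adsorption or decay in warm medium. The existing discs and samples are suitable for answering both questions.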